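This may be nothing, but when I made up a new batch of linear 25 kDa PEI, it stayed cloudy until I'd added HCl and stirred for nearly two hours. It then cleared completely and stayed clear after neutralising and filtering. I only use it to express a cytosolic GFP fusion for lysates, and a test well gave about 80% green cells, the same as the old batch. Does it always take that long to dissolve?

Yes, that's normal. Linear 25 kDa PEI is supplied as the free base, which barely dissolves in room temperature water until acid protonates the amines. Two or three hours of stirring at around pH 2 is typical. Yours stayed clear after neutralising and transfects as well as the old batch, so go ahead and use it at your usual DNA to PEI ratio.

To speed up the next batch, stir the powder into about 90% of the final volume and bring it to pH 2 straight away. Check the pH occasionally, because it rises as the polymer dissolves and may need a little more HCl. Warming to 50 to 60 °C also helps. Once it's clear and cool, adjust to pH 7 with NaOH, make up to 1 mg/ml and filter at 0.22 µm. If you'd rather skip the wait, the hydrochloride form, sold as PEI MAX, dissolves readily in water, though it still needs neutralising and a quick ratio test.

Freeze this batch in small aliquots at −20 or −80 °C, where it should last a year, and keep the working tube at 4 °C for a few weeks rather than refreezing it. If an aliquot looks cloudy after thawing, warm it at 37 °C and mix until clear.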